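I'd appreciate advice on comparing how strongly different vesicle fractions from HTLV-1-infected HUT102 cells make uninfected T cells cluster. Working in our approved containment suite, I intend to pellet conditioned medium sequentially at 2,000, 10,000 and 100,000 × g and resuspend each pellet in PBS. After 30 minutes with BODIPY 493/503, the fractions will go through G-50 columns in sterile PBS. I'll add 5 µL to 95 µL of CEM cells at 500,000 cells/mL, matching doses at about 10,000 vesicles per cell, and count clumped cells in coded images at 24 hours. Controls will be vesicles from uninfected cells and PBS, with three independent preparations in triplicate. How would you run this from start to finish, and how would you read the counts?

Your readout is clumping, and dying cells can clump too, by releasing sticky DNA. To distort your comparison, though, a fraction would have to kill a substantial share of the cells within a day. CEM cells are robust, you are adding only 5% PBS at a comfortable cell density, and the columns remove free dye and solvent. The uninfected-cell vesicles share the dose and handling, and extensive death would show in your images as shrunken cells and debris. I would go ahead as planned.

Grow both producer lines in vesicle-depleted medium, remove the cells at about 300 × g, and collect the three pellets at 4 °C. Resuspend, label and desalt them identically, taking the PBS control through the dye and column too. Count particles after the column. Each well holds 47,500 cells, so you need about 4.75 × 10⁸ vesicles in 5 µL, or roughly 10¹¹ per mL.

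Dispense an even suspension of log-phase CEM cells into flat-bottomed wells, with every condition on each plate. At 24 hours, photograph preset fields without pipetting or shaking. Define a clump beforehand, for example as four or more touching cells, and score the percentage of cells in clumps before decoding.

Average the triplicates so that each preparation gives one value per condition, making n equal to three. Use PBS as the baseline for spontaneous clustering, and compare each HUT102 fraction with its uninfected counterpart, using preparation as a block in a source-by-fraction ANOVA.

A consistent excess over the matching control means that the HUT102 fraction promotes clustering, and the largest excess identifies the most active fraction per particle at this dose. Equal rises with both sources indicate a general vesicle effect, while counts near PBS mean no detectable activity. Report fractions with overlapping, inconsistent differences as unresolved.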